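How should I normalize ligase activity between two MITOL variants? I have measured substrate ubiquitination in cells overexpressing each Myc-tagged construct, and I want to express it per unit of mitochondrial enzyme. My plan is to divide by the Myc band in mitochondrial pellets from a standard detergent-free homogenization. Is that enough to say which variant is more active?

Remake those pellets with 10 µM NMS-873 in the ice-cold lysis buffer, alongside vehicle controls. Although MITOL spans the membrane four times, much can detach during fractionation, shrinking your denominator and inflating apparent activity. The drug inhibits p97, the suspected extractor, though its separate benefit remains unproven.

Remove nuclei, then spin successively at 3,000 × g and 100,000 × g. Blot equal cell equivalents and calculate supernatant/(both pellets + supernatant) for each variant. A drop with inhibitor suggests your original pellets had lost enzyme. Check localization by imaging before ranking the variants.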